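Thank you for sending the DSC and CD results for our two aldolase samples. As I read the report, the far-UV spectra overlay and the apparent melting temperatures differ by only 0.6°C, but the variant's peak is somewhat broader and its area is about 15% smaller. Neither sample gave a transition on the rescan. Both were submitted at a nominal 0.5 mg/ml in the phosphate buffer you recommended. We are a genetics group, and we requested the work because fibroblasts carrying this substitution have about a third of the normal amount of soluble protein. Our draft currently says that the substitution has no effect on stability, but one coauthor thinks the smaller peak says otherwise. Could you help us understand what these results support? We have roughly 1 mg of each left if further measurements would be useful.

The results support similar secondary structure and apparent melting temperature, but "no effect on stability" goes too far. I'd write, "In dilute phosphate buffer, the variant showed a similar far-UV CD spectrum and apparent melting temperature to wild type."

The smaller peak doesn't establish destabilization either. Concentration error, baseline choice or some already aggregated protein could explain 15%, and because unfolding was irreversible, these scans don't measure equilibrium stability. The broadening needs replication.

I'd use the remainder for duplicate DSC runs after dialyzing both samples together, spinning them and measuring their concentrations by A280. Reserve about 100 µg each for size exclusion chromatography to check tetramer assembly.

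Your fibroblast result could still reflect poor folding or faster degradation in cells, so compare transcript levels, soluble versus insoluble protein, and turnover. Crowding in cells also favors aggregation and might expose a defect that buffer hides. If the loss remains unexplained, heat both proteins across a temperature range with and without 30% Ficoll, spin, and compare what stays soluble.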